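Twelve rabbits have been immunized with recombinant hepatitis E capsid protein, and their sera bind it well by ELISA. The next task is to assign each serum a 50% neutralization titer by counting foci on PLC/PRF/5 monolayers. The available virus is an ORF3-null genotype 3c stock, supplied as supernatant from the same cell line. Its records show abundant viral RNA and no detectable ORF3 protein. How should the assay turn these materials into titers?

Start with what produces a focus. Suppose a fraction e of the infectious dose is covered by membrane, and a serum neutralizes a fraction p of exposed particles. If covered particles escape, the count relative to a serum-free control is

F/F₀ = e + (1 − e)(1 − p).

Even a perfect serum leaves F/F₀ = e. Once e exceeds one half, no dilution reaches the endpoint.

Because ORF3 normally drives envelopment, setting e to zero for the mutant seems reasonable. However, PLC/PRF/5 cells release it in nearly wild-type amounts, still quasi-enveloped. Thus e is high, and pelleting merely collects the particles with their membranes. To lower e, dissolve the membrane.

1. Combine 900 µL of clarified supernatant with 100 µL of 10% (w/v) sodium deoxycholate in water. Incubate this 1% mixture for 2 hours at 37°C beside a mock-treated aliquot.
2. Centrifuge in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes, and save the retentate.
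3. Since cell damage also lowers F, test identically processed virus-free medium on the monolayers. Add buffer exchanges if it is toxic.
4. Set F₀ by titrating the treated stock in focus-forming units. RNA copies mislead because the mutant needs severalfold more per focus than wild type.
5. Run known positive and negative sera against both aliquots. Dose-dependent neutralization only after treatment indicates shielding, whereas foci scattered throughout the positive series suggest residual membrane.
6. Spin both aliquots on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C, and quantify RNA by fraction. Lipid loss should shift the peak from about 1.17 to 1.24 g/mL.
7. Pilot about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C, then inoculate.

With e near zero, F/F₀ = 1 − p, so report the reciprocal dilution that halves the count. This measures anti-capsid activity and does not establish protection against circulating enveloped virus.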